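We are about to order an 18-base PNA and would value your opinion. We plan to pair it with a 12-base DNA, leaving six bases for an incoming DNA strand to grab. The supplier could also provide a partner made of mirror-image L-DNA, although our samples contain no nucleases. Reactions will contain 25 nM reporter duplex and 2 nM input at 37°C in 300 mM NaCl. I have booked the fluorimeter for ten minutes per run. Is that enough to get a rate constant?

Ten minutes is unlikely to be enough, and the most useful change is to extend the free end to ten bases. Six suffices in all-DNA systems, which plateau near 10⁶ M⁻¹s⁻¹. With a PNA–DNA duplex, speed is still increasing at ten bases and only nears 10⁵ M⁻¹s⁻¹. Stopping at six could cost you roughly another tenfold.

Add the four bases to the PNA, avoiding purine-rich or self-complementary sequence, and make sure the input pairs with them. Choose the natural DNA partner, since L-DNA is displaced more slowly and you do not need its protection.

Then book at least an hour, preferably two. At reporter concentration R = 25 nM, t90 ≈ 2.3/(kR) puts 90% completion at about 15 minutes optimistically, and about 50 minutes for k = 3 × 10⁴ M⁻¹s⁻¹. These are guides from limited sequences, so your first trace should set later bookings.

Read every 30 seconds and verify the endpoint separately, because slow curves can look finished. Fit a single exponential, divide its rate by R, and check that 50 nM reporter doubles the observed rate.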